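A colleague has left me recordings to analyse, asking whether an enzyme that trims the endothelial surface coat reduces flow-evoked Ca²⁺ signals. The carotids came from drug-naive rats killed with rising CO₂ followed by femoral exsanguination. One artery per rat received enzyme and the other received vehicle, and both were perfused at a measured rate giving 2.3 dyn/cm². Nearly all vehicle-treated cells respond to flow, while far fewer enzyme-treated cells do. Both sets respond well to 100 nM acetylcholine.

A weak flow response alongside a normal acetylcholine response makes me look at how the animals died. That pattern can arise after certain pentobarbital products, such as Pentoject, whose effect stays with the artery through washing. It would be a concern if these rats had received a barbiturate, and I would then expect the vehicle arteries to suffer too.

These rats had CO₂ and no drugs, so that cause is absent. Their vehicle arteries also show the widespread response I expect at this shear. I can analyse the experiment as designed.

For each artery, I will calculate the percentage of cells responding to flow, using one detection threshold throughout. I will subtract the vehicle value from the enzyme value within each rat and report the mean difference with its confidence interval, counting rats as the replicates. The acetylcholine percentages will go alongside, since they argue against general damage or poor dye loading.

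If the paired difference holds across animals, I will tell my colleague that the enzyme treatment reduces flow-evoked Ca²⁺ signalling.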